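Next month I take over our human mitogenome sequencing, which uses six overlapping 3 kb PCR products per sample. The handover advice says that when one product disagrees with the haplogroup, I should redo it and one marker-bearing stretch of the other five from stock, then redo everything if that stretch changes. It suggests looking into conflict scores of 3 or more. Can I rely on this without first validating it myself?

I can rely on the retesting as written. The disagreeing product is usually the bad one, but it can be the only product that represents the stock. When that happens, it comes back unchanged, while the other five and the haplogroup change on resequencing. Redoing it alone would leave me confident in a wrong genome. How often the majority is at fault remains unsettled, but I don't need that figure, because the extra stretch tests the majority directly in each sample.

The threshold deserves less trust. A score of 6 or more is strong evidence of an assembly from mixed sources, although sequencing artifacts can reach it too. A wrong majority can score below 6, which is the reason to look from 3, but the false-alarm rate there hasn't been established. A 3 will therefore prompt a retest and never count as a verdict.

I'll adopt the advice now, run a blank with both reactions, and resequence any genome whose majority is contradicted by fresh reads.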